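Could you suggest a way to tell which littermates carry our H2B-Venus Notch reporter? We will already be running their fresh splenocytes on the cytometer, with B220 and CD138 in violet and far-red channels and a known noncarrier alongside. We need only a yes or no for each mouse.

Autofluorescence would be the usual concern, but your noncarrier defines that background. The subtler issue is using a stored label across cell states, since cells may lose it as they mature and so misrepresent their past. Venus does reflect more than signaling and dilution: at matched divisions, B cells nearer plasma cell fate are more often dim, possibly through faster removal. About half of marginal zone cells also start dim despite high Hes1, and seem more inclined to differentiate.

Your samples will contain such cells, but they cannot change a call made per mouse. A carrier still has fluorescent follicular cells and very bright marginal zone cells, whereas a noncarrier has neither. Gate live B220-positive singlets, overlay each Venus histogram on the control, and score any mouse with a clear positive population as a carrier.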